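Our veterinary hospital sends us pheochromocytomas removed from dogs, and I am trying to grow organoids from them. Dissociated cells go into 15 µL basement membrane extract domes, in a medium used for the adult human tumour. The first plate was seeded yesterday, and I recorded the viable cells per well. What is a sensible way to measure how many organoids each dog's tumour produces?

The natural first choice is to count what grows in the dome. In adult human cultures, however, organoids can appear outside it from about two weeks, while cells inside contract into a dense cluster resembling a giant organoid. Whether canine cells do this is uncertain, so scan whole wells at 4× today and weekly. Record outside organoids, inside organoid-like structures and dense clusters separately, and leave clusters out of organoids per viable cell plated. Feed from a clear spot, and collect the medium and floor rinse before dissolving any dome.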